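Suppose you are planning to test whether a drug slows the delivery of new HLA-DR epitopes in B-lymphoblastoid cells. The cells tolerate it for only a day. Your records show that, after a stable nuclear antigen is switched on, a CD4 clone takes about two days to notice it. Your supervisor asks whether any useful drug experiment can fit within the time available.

It may well fit, because those two days include building up antigen. Start with cells already presenting, and give them 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1. Even class II epitopes can become undetectable, just like class I, while the cells survive to present again.

Neutralise, wash, reculture and fix samples at intervals. Express recognition as a fraction of unstripped controls after subtracting antigen-negative background. Choose your drug window from that recovery curve. The evidence is narrow, so first verify survival and near-complete loss for your epitope.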